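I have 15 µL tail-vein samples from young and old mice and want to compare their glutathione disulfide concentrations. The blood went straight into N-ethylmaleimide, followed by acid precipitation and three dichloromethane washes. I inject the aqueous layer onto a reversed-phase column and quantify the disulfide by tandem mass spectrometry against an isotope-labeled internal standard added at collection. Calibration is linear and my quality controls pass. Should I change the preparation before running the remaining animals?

Keep your preparation. Dichloromethane washing causes trouble when the extract forms a large share of a glutathione reductase cycling reaction, where it can roughly halve the enzyme's rate. You measure the disulfide by chromatography and mass spectrometry, so there is no enzyme to inhibit and no reason on that account to switch to octanol.

Divide each analyte peak area by its internal standard area, read the concentration from your calibration curve, and correct for dilution. Distribute young and old animals across the runs, retain your quality controls, and compare the groups as planned.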